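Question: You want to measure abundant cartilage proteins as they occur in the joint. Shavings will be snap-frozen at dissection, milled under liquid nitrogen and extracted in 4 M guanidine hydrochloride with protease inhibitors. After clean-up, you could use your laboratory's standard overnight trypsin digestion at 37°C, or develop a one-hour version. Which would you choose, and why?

Model answer: Breakdown by the tissue's own enzymes is the obvious concern, but cold, denaturant and inhibitors cover that. A long, warm incubation also raises the possibility that cells will respond to their treatment before being measured. Dissociation for RNA sequencing induces stress genes even in the cold. Similarly, chondrocytes released overnight from fresh cartilage change their proteins, so tissue for that purpose is first fixed in 0.1% paraformaldehyde for 2 hours at 4°C.

Such a response requires living cells. Here they are frozen at once and then destroyed, and trypsin meets only extracted protein. There is no response for a shorter digestion to limit, or for fixative to prevent. I would use the standard overnight digestion.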